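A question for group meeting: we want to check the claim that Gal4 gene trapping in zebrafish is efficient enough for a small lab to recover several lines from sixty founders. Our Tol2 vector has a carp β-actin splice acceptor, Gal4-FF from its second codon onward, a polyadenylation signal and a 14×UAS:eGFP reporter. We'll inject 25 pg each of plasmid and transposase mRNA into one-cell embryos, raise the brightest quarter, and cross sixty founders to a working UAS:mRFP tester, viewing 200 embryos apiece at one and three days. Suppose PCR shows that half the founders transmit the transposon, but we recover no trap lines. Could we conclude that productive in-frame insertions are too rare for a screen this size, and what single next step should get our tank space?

Your PCR would show that the transposon reaches the germline, but a fluorescent embryo needs much more. The insertion must splice in frame into an expressed gene, and the resulting protein must be stable, enter the nucleus and activate UAS. Failure at any of those steps looks equally dark.

Poor transposition is hard to blame with thirty transmitting founders. Germline mosaicism isn't persuasive either, since 200 embryos would include about ten carriers even at an assumed 5% transmission. The 14×UAS reporter could be silenced, but your working mRFP tester supplies an independent one. Viewing at one and three days misses late genes, yet should catch many others. Nor do the bright injected embryos vouch for the trap, because abundant plasmid can give leaky eGFP.

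What I can't dismiss is the activator. Without its own start codon, Gal4-FF is made as a fusion to whatever host protein lies upstream, at that gene's expression level. It is a deliberately milder activator than Gal4-VP16, and its success as a free protein doesn't establish that scarce or encumbered fusions will give visible fluorescence. Both reporters depend on it, so the tester cannot rescue that failure. You could have correctly spliced, in-frame insertions and see none. That is a risk rather than a diagnosis, but another sixty founders with the same vector would leave it unresolved, whereas changing only the activator tests it and could also yield lines.

So I am confident you could not conclude that in-frame insertions are too rare, though only moderately confident that weak activation would be the cause. Give the tanks to a pilot with Gal4-VP16 replacing Gal4-FF in the otherwise identical vector, screened against the same tester. Before raising those fish, confirm in injected embryos that the new cassette lights the tester when spliced in frame to a known exon.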